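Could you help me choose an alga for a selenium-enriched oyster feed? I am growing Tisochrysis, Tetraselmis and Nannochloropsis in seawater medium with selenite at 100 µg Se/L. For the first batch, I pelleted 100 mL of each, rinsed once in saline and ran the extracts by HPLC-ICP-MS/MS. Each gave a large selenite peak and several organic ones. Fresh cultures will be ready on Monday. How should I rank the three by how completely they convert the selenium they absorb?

Base the ranking on Monday's cultures, and wash those cells three times with saline containing phosphate. A plain rinse dilutes trapped medium but can leave selenite bound to cell surfaces. That selenite enters the extract and looks like selenium the cell absorbed and failed to convert. An alga could come last simply because its surface holds more.

1. Make 0.6 M NaCl with 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, and put it on ice. Phosphate probably competes with selenite for surface sites. Leave out calcium and magnesium, which can precipitate it.
2. Harvest at 5,700 × g for 20 minutes at 4 °C. Avoid filters, which can leave much more selenite in the sample.
3. Resuspend each pellet in the cold solution in a 5 mL tube, spin at 3,800 × g for 10 minutes at 4 °C, and draw off the liquid.
4. Do this three times altogether, always with phosphate, and freeze the pellets straight away in liquid nitrogen.

These settings are workable, but their support is narrow, so check each alga. Divide a pooled culture among one, two and three washes, with and without phosphate. Measure selenite and organic selenium per cell in the extracts, checking the selenite peak by standard addition. A clean last rinse cannot tell you what is still stuck to the cells.

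You want selenite to level off while the organic peaks stay constant. Try a fourth wash if it keeps dropping. If the organic peaks drop too, suspect leakage or lost cells and adjust the salinity or spin force.

Then rank replicate cultures by organic selenium divided by the sum of all measured selenium species. Give organic selenium per cell alongside that share. List the remaining selenite as putative and wash-resistant, since neither its identity nor its location is proven.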